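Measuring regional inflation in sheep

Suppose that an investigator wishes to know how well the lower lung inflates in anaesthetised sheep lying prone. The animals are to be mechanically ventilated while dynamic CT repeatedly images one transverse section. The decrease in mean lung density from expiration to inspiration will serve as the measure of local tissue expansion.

Lung moves through a stationary CT section. In ventilated pigs scanned dynamically with contrast, density increases headward midway between carina and diaphragm, so this movement probably obscures part of the inspiratory decrease. Laboratories' results vary, and sheep require their own check.

In a few animals, image three adjoining 5 mm sections simultaneously during ventilation, centred on the chosen one. Compare mean densities phase by phase and follow a landmark. State the decrease uncorrected, for that plane, and term it probably conservative only when density increases headward and tissue shifts tailward.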